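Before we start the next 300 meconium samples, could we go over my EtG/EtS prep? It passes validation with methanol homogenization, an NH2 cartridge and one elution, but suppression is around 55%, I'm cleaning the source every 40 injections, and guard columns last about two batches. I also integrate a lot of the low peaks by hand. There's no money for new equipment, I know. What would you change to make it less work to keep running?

I'd start by putting less meconium into the instrument, since that probably drives all four problems.

1. Split the elution, using 1 mL per step. From the washed, dried cartridge, collect EtS with 5:95 ammonium hydroxide (25%)/acetonitrile, which leaves EtG and interferences bound. Wash interferences off with 1% formic acid in methanol, then methanol. Dry and collect EtG with 3% formic acid in methanol. Evaporate separately before combining, to avoid ammonium formate suppression. Selectivity may vary by brand, so check every fraction.
2. Divert everything outside the analyte window to waste, and finish each gradient with a strong organic flush.
3. Try half the injection volume, keeping it only if your quantitation limit holds.
4. Freeze and centrifuge the homogenate before loading, then spin the reconstituted extract to spare the guards.
5. If suppression persists, pass the aqueous extract through conditioned C18, collecting the flow-through and a water rinse.
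6. Tune integration on old batches, tying retention windows to the deuterated standards, and stop hand-integrating peaks clearly below cutoff.

Compare old and new preparations on six meconium lots at your low QC, checking recovery and suppression for both analytes. Partially revalidate the winner before starting the 300.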